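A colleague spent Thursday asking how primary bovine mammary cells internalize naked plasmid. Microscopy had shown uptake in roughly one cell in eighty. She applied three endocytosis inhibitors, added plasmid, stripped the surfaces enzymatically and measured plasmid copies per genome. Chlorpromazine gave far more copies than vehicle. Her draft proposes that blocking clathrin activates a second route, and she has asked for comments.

The usual reading treats copies per genome as endocytic activity, but that also counts DNA admitted through damaged membranes, which stripping does not reliably remove. Chlorpromazine can inhibit only one cell in eighty here, while it can injure all eighty. Her increase is probable damage and leaves clathrin untested.

She should repeat the dose series with fluorescent plasmid and an impermeant dye present together. The treated-to-control ratio is roughly r + kd/f, where r is the share of genuine uptake remaining, d the newly leaky fraction, f the normal uptake fraction, and k the plasmid brightness of leaky cells relative to uptake cells. At equal brightness, leakage in one cell in eight gives a tenfold signal even with endocytosis abolished.

She needs doses that keep kd/f well below the decrease she seeks. Failing that, she should sort intact cells or change drugs. These precautions have not been validated, so she should check the cells microscopically too. I would name a route only after independent inhibitors reproducibly lower internalized plasmid.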